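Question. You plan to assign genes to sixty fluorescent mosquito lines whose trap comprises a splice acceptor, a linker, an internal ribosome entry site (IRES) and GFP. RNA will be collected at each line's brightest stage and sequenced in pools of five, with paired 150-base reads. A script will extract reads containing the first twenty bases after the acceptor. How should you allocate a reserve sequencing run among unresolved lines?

Model answer. Sampling when the genes are silent is unlikely, since collection follows fluorescence.

However, "unresolved" here depends on a single identifying tag, and targets without their expected tag look absent however abundant they are. The diatom symbiont Richelia, counted on filters by its orange glow, is missed where it fluoresces red, and counting more filters cannot help.

The script's twenty bases are just as fallible. In at least one mosquito trap, splicing reaches a cryptic acceptor just before the reporter, deleting linker and IRES without abolishing fluorescence. Extra depth would then be wasted, or find only rare isoforms matching the design.

Allocate nothing until the search is anchored in GFP. Search both orientations for its first coding bases, using enough to have no genomic match, and require the mate to match GFP. Read upstream to where the cassette match ends, trim the cassette bases and map the host portion. Spend the reserve on lines still lacking junctions, in smaller pools.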